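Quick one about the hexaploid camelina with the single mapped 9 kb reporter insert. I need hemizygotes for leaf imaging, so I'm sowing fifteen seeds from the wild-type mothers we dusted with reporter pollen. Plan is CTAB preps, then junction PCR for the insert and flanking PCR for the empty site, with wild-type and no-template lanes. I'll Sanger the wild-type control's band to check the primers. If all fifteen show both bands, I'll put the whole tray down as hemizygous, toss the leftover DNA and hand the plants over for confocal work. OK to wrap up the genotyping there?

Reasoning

The obvious worry in hexaploid camelina is that the empty-site primers also amplify the corresponding regions of the other two subgenomes. A homozygote could then show both bands, and sequencing the wild-type product would not necessarily rule that out. That would matter in a selfed family, where you need that band to separate one copy from two.

Here, though, the seeds came off wild-type mothers, so every egg supplied a chromosome without the insert. Reporter pollen can add only one copy at your single mapped locus. Any seedling that really carries the insert is therefore hemizygous by pedigree, whichever subgenome produces the empty-site band.

Camelina selfs readily, so some seeds could have come from the mothers' own pollen, and a hemizygous father would also give noncarriers. Both kinds would lack the junction band, so neither would pass your rule. Nonspecific amplification or widespread contamination could make all fifteen look positive, but that should show in your wild-type or no-template lane. The flanking PCR's likely failure to span 9 kb is harmless, since the junction reaction detects that allele. Nor does discarding the DNA cost you much while the plants are alive.

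Yes, I am confident you can wrap up there. If all fifteen show both bands and the controls behave, record the tray as hemizygous, toss the preps and hand the plants over for confocal work.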